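A tall Arabidopsis plant can be full of Verticillium fungus. Slow-developing families tend to be both more stunted and less colonised, so height after infection probably reflects developmental speed in part. Choosing the healthiest-looking plants can then favour susceptibility.

Disease genes, too, carry an extra trait. They cluster in functions with distinctive network connections, so comparison with random genes usually exaggerates what is special about disease. Both rankings absorb a difference that nobody meant to rank.

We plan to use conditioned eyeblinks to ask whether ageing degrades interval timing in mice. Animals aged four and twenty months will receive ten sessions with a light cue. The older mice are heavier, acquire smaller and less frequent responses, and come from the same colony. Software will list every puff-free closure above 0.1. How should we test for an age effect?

Age brings a second difference with it, and any measure sensitive to that difference will separate the groups. Learning strength corresponds to developmental speed or gene function. Small random lid movements pass 0.1 and form more of a weak learner's record, spreading onsets and peaks and shifting them toward mid-window. Old mice could seem to lose precision merely by learning less.

Here the comparison can be evened out trial by trial. Plot amplitude against latency and check that the ages overlap in amplitude. Model onset and peak separately on age, session and trial amplitude, with random effects for mouse and session within mouse. Do not centre amplitude within mice or ages, which would leave the imbalance uncorrected. Report adjusted and unadjusted estimates together.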